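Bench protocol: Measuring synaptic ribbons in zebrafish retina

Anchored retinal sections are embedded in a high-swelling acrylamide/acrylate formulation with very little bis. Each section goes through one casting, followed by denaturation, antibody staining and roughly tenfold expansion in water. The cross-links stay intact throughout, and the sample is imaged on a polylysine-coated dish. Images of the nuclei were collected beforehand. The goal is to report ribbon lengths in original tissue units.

Most people would simply expand, image and rescale, and that is correct here. Leftover vinyl groups need an ammonium persulfate/TEMED quench when another gel will polymerize inside an uncleaved one and could bond to it. These sections undergo only one casting.

1. Change the water until swelling stops, so the scale stays steady during imaging.
2. Register the nuclei to their earlier images, because actual expansion and distortion vary between samples.
3. Divide ribbon lengths by the measured expansion factor to recover their original dimensions.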